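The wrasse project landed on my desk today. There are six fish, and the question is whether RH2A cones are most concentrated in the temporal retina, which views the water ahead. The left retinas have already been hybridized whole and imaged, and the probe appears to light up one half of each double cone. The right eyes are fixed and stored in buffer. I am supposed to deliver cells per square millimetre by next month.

Those right eyes matter most. Counting the existing images would be quicker, but hybridization can leave a retina short of cones, apparently through loss during processing. A damaged temporal patch could push the apparent maximum elsewhere and reverse my answer.

What the left retinas can settle is identity. I will overlay signal on brightfield in every quadrant and check that virtually all intact double cones have exactly one RH2A member. If so, RH2A density is simply pair density, which needs no probe.

Then I will mount the right retinas photoreceptors upward and run an optical fractionator with roughly 200 sites, aiming for a coefficient of error under 0.1 and tightening the grid near the maximum. Each site's value is pairs divided by frame area in mm². The smoothed map of these values answers the temporal question.

I do not know how much wrasse tissue loses, so I will calculate the labelled-to-morphological ratio for matching regions. If expression proves partial, pair counts alone will not do, and I will need the label's distribution too.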